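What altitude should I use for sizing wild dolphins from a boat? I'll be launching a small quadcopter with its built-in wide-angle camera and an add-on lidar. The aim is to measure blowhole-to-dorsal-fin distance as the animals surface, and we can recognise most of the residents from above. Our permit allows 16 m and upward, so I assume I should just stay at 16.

Length precision changes with altitude, and for surfacing dolphins the direction depends on the set-up. Climbing improves some and worsens others, and can leave fewer usable frames. You can't choose by image detail.

Compare 16, 30 and 45 m. At each, make about ten separate hovers over a floating target of known length, similar to your blowhole-to-fin span, and use those only to check bias. Then fly repeated passes over recognisable dolphins at each altitude and calculate the scatter within individuals. Go with whichever altitude gives the tightest repeats on the dolphins and acceptable bias on the target.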